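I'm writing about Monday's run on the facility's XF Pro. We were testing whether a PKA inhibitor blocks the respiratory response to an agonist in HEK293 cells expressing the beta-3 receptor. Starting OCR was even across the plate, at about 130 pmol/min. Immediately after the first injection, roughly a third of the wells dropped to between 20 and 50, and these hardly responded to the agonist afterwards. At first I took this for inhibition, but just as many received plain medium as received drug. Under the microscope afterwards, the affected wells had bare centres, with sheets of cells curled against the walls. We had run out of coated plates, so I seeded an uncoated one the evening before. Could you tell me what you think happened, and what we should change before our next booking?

The injection and mixing almost certainly lifted your cells. HEK293 cells grip uncoated plastic weakly, and once they peel away from beneath the sensor, measured OCR collapses. The same drop with plain medium means this is not evidence of PKA inhibition.

Next time, coat with poly-D-lysine at 50 µg/mL for an hour, rinse with sterile water and dry. Aim for 80 to 90% confluence, since overgrown layers lift as sheets, and wash gently, leaving some medium behind. If lifting persists, seed fewer cells two days ahead and ask us about reducing mixing.

Before your booking, rehearse the washes on a spare coated plate and inspect it. Keep the medium-only controls, and repeat Monday's comparison in full, as even the normal-looking wells may have lost cells.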